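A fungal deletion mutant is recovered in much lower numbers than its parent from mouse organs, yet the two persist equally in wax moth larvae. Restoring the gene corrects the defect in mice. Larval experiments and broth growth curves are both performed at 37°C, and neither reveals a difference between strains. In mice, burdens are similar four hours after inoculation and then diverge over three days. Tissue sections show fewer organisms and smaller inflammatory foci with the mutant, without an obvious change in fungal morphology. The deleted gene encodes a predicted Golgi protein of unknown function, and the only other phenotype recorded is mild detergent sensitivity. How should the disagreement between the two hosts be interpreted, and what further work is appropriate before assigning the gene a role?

The best reading is that the gene is needed to cope with something present in mice but absent or weaker in larvae. Complementation ties the defect to the gene, and equal early burdens argue against unequal delivery. Check temperature first: the larvae and broth stay at 37°C, whereas healthy mice approach 38°C nightly, and that degree can stall some fungal surface mutants. My leading hypothesis is a modest surface defect, perhaps in glycosylation or secretion, that increases susceptibility to heat or mammalian innate defences. Poor growth under tissue nutrient limitation comes next. Three days is early for adaptive immunity, and smaller foci may simply reflect fewer organisms.

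I would proceed in this order:

1. Compare parent, mutant and complemented strain in broth and on agar at probe-verified 36, 37, 38 and 39°C. Growth that falls relative to the parent's with warming, corrected by complementation, indicates heat sensitivity.

2. Check that the larval assay can detect attenuation, using a known attenuated strain and a burden time course at two or three doses. If the parent merely persists without multiplying, a growth defect could be invisible.

3. Separate increased killing from poor growth. Compare all three strains with mouse neutrophils and macrophages, using fresh and heat-inactivated serum and matched wells without phagocytes. In parallel, measure growth in serum, tissue culture medium with 5% CO2, and low-iron medium. A deficit requiring phagocytes favours immune susceptibility, whereas one without them favours a growth limitation.

4. Examine the surface using Congo red and calcofluor white sensitivity, and staining for mannan, chitin and exposed beta-glucan. Detergent sensitivity alone cannot distinguish a wall defect from a membrane defect.

5. Confirm Golgi localisation with a tagged protein that still complements, and examine the secretion and gel mobility of a known glycoprotein.

6. Return to mice with one specific prediction. If neutrophils are implicated, depletion should narrow the gap between strains, tested as a strain by treatment interaction. Use targeted depletion and confirm unchanged core temperatures day and night, since cyclophosphamide may rescue a mutant by cooling the mice. An unchanged gap would favour poor growth or another defence. If the culture assays are all negative, comparing fungal gene expression in infected tissue is a reasonable fallback.

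For now, describe the gene as required for full fitness in mice and dispensable in larvae under the conditions tested. Calling it an immune evasion factor would be premature.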